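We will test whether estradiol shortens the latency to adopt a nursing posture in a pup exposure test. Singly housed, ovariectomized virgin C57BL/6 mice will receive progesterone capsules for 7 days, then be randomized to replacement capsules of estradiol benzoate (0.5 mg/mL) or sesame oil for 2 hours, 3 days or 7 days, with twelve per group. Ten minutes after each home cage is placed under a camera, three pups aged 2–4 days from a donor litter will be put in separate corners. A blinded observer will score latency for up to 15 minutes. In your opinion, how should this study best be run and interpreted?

Virgin C57BL/6 females often show maternal care without ovarian hormones, which could leave little room for improvement. However, naive mice usually investigate and gather scattered pups before crouching, which takes minutes, so a shorter latency should remain detectable. Recording retrieval separately will show whether estradiol speeds gathering or the subsequent settling.

The two-hour animals will still be recovering from capsule replacement, and time since progesterone withdrawal also differs across durations. Both could appreciably affect latency, but time-matched oil groups share them. They would undermine the treatment comparison mainly if recovery left most animals unresponsive. Brief isoflurane anaesthesia, identical non-sedating analgesia and a record of locomotion address this.

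The study can run as planned, with twelve mice per treatment at each duration, each tested once because pup experience itself promotes maternal care. Nursing posture should be defined beforehand as a sustained, stationary crouch over pups, using warm, recently fed pups and consistent nesting material. Nonresponders should be censored at 900 seconds in a time-to-event analysis. Earlier crouching than in the matched oil group would support facilitation by estradiol after progesterone priming. Differences between durations require a treatment-by-duration interaction, and a null at two hours would not exclude a rapid effect in fully recovered animals.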